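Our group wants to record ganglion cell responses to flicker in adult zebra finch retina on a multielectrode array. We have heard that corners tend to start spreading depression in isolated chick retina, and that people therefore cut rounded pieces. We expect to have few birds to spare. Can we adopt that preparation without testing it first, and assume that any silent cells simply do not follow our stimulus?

An array records spikes from whichever cells the tissue allows to fire, so each response depends on both the cell's tuning and the state of the piece. The method follows from protecting that state.

1. Minor mechanical injury triggers spreading depression in bird retina, and bench experience in chick is that corners tend to start it. Their shape may be responsible, or they may just get injured during cutting and handling.
2. A wave moves a few millimetres per minute. Dividing a width of 2–3 mm by that speed gives a crossing time of roughly a minute. A disturbance at one corner can therefore suppress the whole recording and pass for a failure to follow flicker.
3. Assume that finch retina is similarly fragile. This step is an assumption, because the experience comes from dorsal retina of male Shaver Brown chicks up to two weeks old.
4. Remove the likely starting points. Cut a piece 2–3 mm across and round every corner. As precautions, exclude folds and sketch the orientation instead of notching it. Transfer the piece on a spoon and trim away forceps damage in the chamber.
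5. Do not infer that rounding guarantees success. Good chick preparations respond for several hours, but handling, magnesium, retinal region or laboratory differences could account for that. Rounding has not been shown to be better on its own.
6. Check your first finch pieces. Allow about 30 minutes for attachment, watch for an advancing milky front, and repeat a flash over the time your experiment needs. Should waves persist, compare square and rounded pieces from the same eyes. Waves from untouched corners suggest shape or cutting, and waves from forceps marks suggest handling.

Adopt the preparation as your starting point, but confirm stable flash responses in finch before relying on it or interpreting silent cells.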